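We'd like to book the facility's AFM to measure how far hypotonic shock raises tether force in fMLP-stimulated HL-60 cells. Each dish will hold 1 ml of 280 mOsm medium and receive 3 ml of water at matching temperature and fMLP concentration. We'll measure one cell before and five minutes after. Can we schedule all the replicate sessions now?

Variation between cells is the usual concern, but each of yours is its own control.

Booking everything at one dose could be wasteful if the cells compensated for it, since you would be replicating a non-response. That requires a challenge within their buffering capacity. At 140 mOsm, for example, these cells can retain both tether force and polarity.

Your three volumes of water, however, give 70 mOsm, where force is expected to rise from around 38 pN to 55–60 pN as polarity collapses. Experience differs among labs, so check that rise in the paired readings you're already collecting. Go ahead and book, with a fresh dish for each cell, and analyse the within-cell differences.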